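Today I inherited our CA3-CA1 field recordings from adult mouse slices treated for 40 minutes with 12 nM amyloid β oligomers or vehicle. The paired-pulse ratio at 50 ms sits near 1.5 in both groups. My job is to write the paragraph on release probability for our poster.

Writing “release was unaffected” would claim more than these ratios show. Oligomers can raise release at low concentrations and reduce it at higher ones. I'll base the paragraph on FM1-43 unloading, which doesn't depend on AMPA receptors.

Those receptors might already be desensitized before stimulation, disguising a rise. That idea lacks replication, and labs disagree about desensitization's normal contribution to the ratio. As a secondary check, I'll block it with 100 µM cyclothiazide in both groups, keeping drug-free slices on the same schedule to learn what cyclothiazide itself does here.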